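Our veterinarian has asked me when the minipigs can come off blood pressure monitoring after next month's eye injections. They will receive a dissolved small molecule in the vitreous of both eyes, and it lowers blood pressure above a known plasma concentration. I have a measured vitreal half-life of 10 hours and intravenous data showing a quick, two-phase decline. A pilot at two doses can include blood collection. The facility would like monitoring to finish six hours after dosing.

The stopping time depends on when plasma falls below the threshold for good. If I feed vitreal loss straight into blood, concentrations will appear to be falling by six hours. But drug can pass through another stage almost as slow as vitreal elimination. The peak could then be about half as high but arrive overnight, with second-day levels two or three times higher. We might disconnect the monitors while exposure is still climbing.

First I'll write balances for the vitreous (A), transit (B), central (C) and peripheral (P) amounts:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

A starts at both eyes' combined dose, everything else starts at zero, and concentration is C/V, where V is central volume.

Next I'll fix k1 at 0.0693 per hour and obtain k3, k4, k5 and V from the intravenous profile, weighting proportionally for the rates.

Nothing on file determines k2. I'll therefore run direct transfer, with k1·A entering C, alongside transit at k2 = 0.023, 0.069 and 0.21 per hour. With equal rates, the peak lies near 1/k1 + 1/k5, a little beyond 14 hours.

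Support for transit rests on very few compounds, and other labs sometimes see early peaks, so the pilot must settle our timing. I'll request blood at 0.5, 1, 2, 4, 6, 10, 14, 18, 24, 30, 48 and 60 hours.

If concentrations scale with dose, I'll fit a shared k2. I'll free V only if it was poorly determined, checking that it stays within its original confidence interval. Then I'll compare the models on rise, peak and tail, since their total areas are identical. A k2 far above k1 would justify direct transfer.

Finally, I'll read the last threshold crossing, if there is one, from the supported curve and allow for animal variation. Until then, I can't endorse stopping at six hours.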